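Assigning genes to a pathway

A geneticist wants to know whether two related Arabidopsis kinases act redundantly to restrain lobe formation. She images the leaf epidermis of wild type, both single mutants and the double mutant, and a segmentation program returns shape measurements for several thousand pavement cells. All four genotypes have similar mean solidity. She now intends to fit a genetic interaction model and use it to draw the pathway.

Automated shape tables contain only successfully segmented cells, and large, strongly lobed cells can be preferentially lost. An enhanced double mutant may thus appear normal, concealing the interaction. Before modeling, trace every intact, focused cell touching each image's diagonal, blind to genotype, and calculate solidity as area divided by convex hull area. Because evidence for the bias is sparse, check whether the traced cells that the program missed have lower solidity than those it found. If so, fit the model to the tracings, with plants as replicates. Dismiss an interaction only when their confidence interval excludes a meaningful one.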